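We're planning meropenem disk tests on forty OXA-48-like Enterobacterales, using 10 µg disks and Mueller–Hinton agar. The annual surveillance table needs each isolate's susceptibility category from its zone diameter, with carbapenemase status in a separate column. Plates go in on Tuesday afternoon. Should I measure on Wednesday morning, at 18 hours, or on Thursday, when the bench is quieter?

Thursday has some appeal, because an early endpoint can miss whatever develops slowly. When these organisms are screened for heteroresistance, a zone that is clear overnight may contain colonies by 40 hours, so it can't yet be called negative.

But that problem arises when the question is whether anything will eventually grow. Your table asks for a category, and the breakpoints that define it are calibrated to diameters at the standard incubation time. The time is part of the measurement, and Thursday's diameters would have no valid interpretation.

Measure on Wednesday at 18 hours, following your usual reading rules and quality control, and enter the categories. There's no need to reincubate.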